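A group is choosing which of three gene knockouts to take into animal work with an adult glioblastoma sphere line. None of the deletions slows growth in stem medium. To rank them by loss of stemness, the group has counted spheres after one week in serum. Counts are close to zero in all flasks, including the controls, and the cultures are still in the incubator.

Spheres that return in serum arise from a small minority of cells, whereas early attachment reflects the majority. Write the expected count as N × r × g(t), where N is cells seeded, r is the fraction able to resist, and g(t) is the chance that such a cell has produced a visible sphere by time t.

Through attachment and die-off, g is near zero. All counts are then near zero whatever a knockout does to r, so week one cannot rank the genes. Time matters most: continue serum for at least four to five weeks, without passaging, and return floating cells at each feed. Since r may be below one percent, N should be large, at one million per T25.

Average the floating spheres over ten random fields, scale by flask area divided by field area, and compare across three independent runs. Profile spheres apart from attached cells, which can silence the target even in controls.

This behavior is known mainly from H3K27M lines and may not transfer. Rank the knockouts this way only if your glioblastoma controls regrow spheres.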